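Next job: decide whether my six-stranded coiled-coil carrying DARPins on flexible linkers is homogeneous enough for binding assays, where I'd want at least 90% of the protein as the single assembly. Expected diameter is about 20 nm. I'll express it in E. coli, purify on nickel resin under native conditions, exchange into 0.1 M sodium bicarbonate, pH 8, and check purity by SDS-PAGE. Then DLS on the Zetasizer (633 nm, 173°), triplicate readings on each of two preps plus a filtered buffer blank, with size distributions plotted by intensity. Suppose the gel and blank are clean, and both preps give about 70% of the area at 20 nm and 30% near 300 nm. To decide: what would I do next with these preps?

Let's follow the protein. Insoluble material stays in the lysate pellet, while nickel resin collects anything tagged, whether correctly assembled or not. Buffer exchange may create some aggregates, and SDS dissociates them, so the clean gel establishes only purity. The blank suggests that the 300 nm material comes with the protein.

Next we turn protein into scattered light. Per unit mass, a compact particle 15 times wider would scatter about 3,400 times more, but interference at this size and angle cuts that to roughly tens of times. Our 30% of intensity then represents perhaps 1–2% of the mass. To reach 10%, the aggregates would have to scatter only about four times more per unit mass, which is unlikely even for loose clumps.

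Finally, the fit merges similar sizes, so partial assemblies or paired hexamers could hide within the 20 nm peak. DLS therefore can't certify 90% as a single assembly.

We should keep both preps, since they are probably only slightly aggregated. We'd spin them hard or use a low-binding 0.1 µm filter, then repeat DLS and compare A280, expecting the large peak to shrink with little protein loss. Then we'd run size exclusion, ideally with multi-angle light scattering, and proceed to binding assays if at least 90% elutes as hexamer with good recovery.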